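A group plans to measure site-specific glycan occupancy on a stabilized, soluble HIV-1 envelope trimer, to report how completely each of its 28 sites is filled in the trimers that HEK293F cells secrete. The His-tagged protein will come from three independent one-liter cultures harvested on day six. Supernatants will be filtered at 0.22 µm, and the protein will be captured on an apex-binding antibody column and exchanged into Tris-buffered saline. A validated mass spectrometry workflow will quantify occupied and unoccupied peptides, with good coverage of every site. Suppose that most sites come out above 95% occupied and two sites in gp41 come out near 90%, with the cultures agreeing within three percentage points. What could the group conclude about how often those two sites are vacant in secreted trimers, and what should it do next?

My first reading is that each gp41 site is vacant about 10% of the time, since 100 − 90 = 10. Good coverage and a validated workflow make a peptide detection artifact unlikely, and three agreeing cultures argue against a batch accident. Neither filtration nor buffer exchange should sort soluble trimers by glycan content.

The column is harder for me to dismiss. Apex antibodies are useful because they select well-folded trimers, but this group wants to describe all secreted trimers. These antibodies generally need a closed apex and contact particular glycans, notably N160. Trimers lacking those features could flow through, and all three replicates would share that bias.

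Could gp41 be too far from the apex for this to matter? Distance argues against direct selection, but a vacancy could affect folding or accompany vacancies at the apex on a poorly glycosylated chain. I therefore see a risk that capture enriches for fuller trimers, and nothing stated tells me how much trimer escaped. Even the values above 95% could partly reflect selection.

The His tag offers a test because it should bind largely regardless of glycans. Nickel also captures monomers, dimers and aggregates, however, which could exaggerate vacancy unless I remove them by size.

So I would conclude only that each site is vacant on about 10% of protomers in antibody-captured trimers. That is neither the secreted population's vacancy rate nor the fraction of trimers carrying a vacancy, since each has three copies of the site.

Next I would split each supernatant between apex and nickel capture, isolate trimers from both by size exclusion, and run the same mass spectrometry. As one precaution, I would recover and measure the trimers in the antibody flow-through to learn how much was missed. I expect nickel-purified trimers to show equal or greater vacancy. I am moderately confident of that direction, but unsure of the size, which could be negligible for a well-stabilized construct.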